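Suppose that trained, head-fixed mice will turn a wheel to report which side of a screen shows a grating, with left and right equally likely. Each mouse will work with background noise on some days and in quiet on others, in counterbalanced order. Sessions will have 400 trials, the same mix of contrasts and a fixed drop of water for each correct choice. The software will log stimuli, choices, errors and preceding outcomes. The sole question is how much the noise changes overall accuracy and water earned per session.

The right estimate follows from how a session's choices are generated.

First, assume for this derivation that a mouse is engaged on a fraction f of trials, with accuracy p. On the rest, assume that it ignores the grating and chooses right with probability q.

Second, work out its accuracy on those remaining trials. Because the sides are equally likely, this is q/2 + (1 − q)/2 = 1/2, whatever the side preference.

Third, combine the two kinds of trial. Expected accuracy is A = fp + (1 − f)/2. With N trials and drop volume v, expected water is W = NvA.

Fourth, consider when this mixture would mislead. If q stays near one for a long stretch, errors in that stretch are rightward choices followed by more rightward choices. A regression on past outcomes then suggests that errors get repeated, even if they have no influence at all. Trained mice do show such repetition in pooled fits, about as strongly seven trials back as one, and disengagement is the likely reason. Anyone interpreting those error weights should split trials by engagement.

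Fifth, look at what is wanted here, which is only the change in A and W. Neither involves an error weight. A reward missed through inattention is still missed, and noise could act through f as well as p. Keeping only engaged trials would estimate p and discard part of the effect being sought.

Finally, estimate A directly. If C choices are correct, C/N estimates A without any need to know f, p or q, and Cv is the water earned. Average each measure over sessions within each mouse and condition, then subtract quiet from noise. Across n mice, the 95% interval is the mean difference ± t·s/√n, where s is the standard deviation of the differences and t is the critical value for n − 1 degrees of freedom.

Count every trial, and report these paired differences in accuracy and water.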